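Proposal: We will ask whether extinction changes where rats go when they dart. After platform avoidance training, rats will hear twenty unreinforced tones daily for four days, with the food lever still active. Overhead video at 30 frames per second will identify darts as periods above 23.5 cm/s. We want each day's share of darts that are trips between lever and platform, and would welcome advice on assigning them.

Review: The events are picked out by their intensity, but the question concerns where they start and finish. A cutoff keeps only the peak of anything that builds and fades, so the two ends are the parts most easily lost.

Here a rat may leave the lever slowly, exceed the cutoff over open floor, and land on the platform. At threshold speed, a 300 ms dart covers only about 7 cm. Scored on those frames, the crossing becomes a platform-only event, and trips are undercounted. If extinction makes departures more leisurely, you could even report that shuttling declines when the routes are unchanged.

Because a dart may be just the fastest piece of a longer movement, assign its route with the surrounding track included. Merge fragments under 0.8 s apart, and take counts, speeds and durations from those bouts. Then extract the track from 1 s before onset to 1 s after offset, and label both the bout and this longer trajectory as platform, lever, both or neither. Check on video that the margin captures whole movements on the first and last days, and repeat with 0.5 and 2 s. Report both sets of labels, and base any statement about extinction changing travel on the extended trajectories.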